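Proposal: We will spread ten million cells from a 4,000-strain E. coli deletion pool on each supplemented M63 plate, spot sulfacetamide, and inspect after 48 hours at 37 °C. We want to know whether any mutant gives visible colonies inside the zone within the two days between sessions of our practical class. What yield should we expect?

Review: Most readers would worry about coverage, but this inoculum puts dozens of cells of each strain just inside the zone edge.

The fixed reading time is more interesting, because an early look can confuse delay with inability. A mutant sensitive to illudin S, for instance, copies DNA almost normally straight after exposure and slows hours later, probably as the drug is activated. Likewise, sulfonamide-resistant deletions can need a week to form colonies, where other drugs require only 48 hours.

That would mislead someone cataloguing resistance genes. Your question, however, concerns what students can see in two days, and a colony arriving on day six cannot change the answer. Expect few colonies or none, score at 48 hours, and report the result as suitability for the class.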